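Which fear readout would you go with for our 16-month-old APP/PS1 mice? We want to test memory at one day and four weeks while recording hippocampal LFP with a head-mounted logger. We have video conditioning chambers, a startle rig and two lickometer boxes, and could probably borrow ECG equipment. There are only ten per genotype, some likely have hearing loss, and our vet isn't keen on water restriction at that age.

I'd use contextual freezing, provided they carry the logger normally. It needs neither hearing nor water restriction, and it suits hippocampal recording. Hearing loss undermines acoustic startle, and lick suppression needs thirsty mice.

1. Habituate them to a dummy logger for four or five days, then record baseline LFP and movement, since APP/PS1 mice can differ in activity.
2. Before conditioning, film from the side with and without the logger. Mice may prop it on the floor or wall, making rest and freezing indistinguishable even by eye. If it causes propping or extra immobility, lighten it or use a counterbalanced tether. Failing that, measure freezing in separate mice without loggers.
3. Allow three minutes of exploration, then give three 2 second, 0.5 to 0.6 mA shocks a minute apart. Check beforehand that the logger tolerates shocks and syncs with the video.
4. Test for three minutes at one day, keeping it short to limit extinction, and again at four weeks. Include a distinct context each time to separate memory from generalization or inactivity.

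With ten per genotype, I'd test every mouse at both times, acknowledging that the first test acts as a reminder. Once posture is normal, hand score some video blind, because logger wobble can hide freezing. Compare LFP within matched behavioral states, since theta changes with movement, and screen for epileptiform activity, which is common in these mice.

ECG is worth borrowing only if baseline immobility is too high to interpret freezing, as it adds hardware or surgery in frail animals. Otherwise, movement suppression relative to each mouse's own baseline gives you a second measure from the same videos.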